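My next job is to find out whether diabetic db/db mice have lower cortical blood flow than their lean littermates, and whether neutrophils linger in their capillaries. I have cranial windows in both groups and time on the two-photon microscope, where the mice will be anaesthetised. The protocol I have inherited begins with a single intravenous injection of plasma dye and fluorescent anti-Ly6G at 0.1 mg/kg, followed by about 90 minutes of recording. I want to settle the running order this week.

I should record resting flow first and hold the antibody back until that is done.

My reason comes from another disease model. In anaesthetised APP^NL-G-F amyloid mice, this same dose raises cerebral blood flow within 1.5 hours, while no rise is detected in wild-types. Those model mice begin with lower flow, so labelling both groups closes part of the gap. The effect isn't established in diabetic mice, and I can't assume mine are either affected or safe. Even in the amyloid model, results vary from lab to lab, so I need my own check.

Why would a label raise flow at all? Probably it loosens the grip of neutrophils on vessel walls and so relieves capillary blocks, although a nonspecific antibody effect or drift during recording hasn't been excluded. My decision doesn't hang on the answer. Whatever happens after the injection, it can't alter a recording I have already made.

Here is what I'll do:

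1. I'll give the plasma dye alone and record resting flow in both groups. That costs one more recording per mouse. If it won't fit in the session, I can use an antibody-free cohort.
2. For the check, I'll give some diabetic mice our anti-Ly6G dose and others an equal volume of vehicle, after their baselines.
3. I'll follow flow for our usual 90 minutes and work out each animal's change from baseline. A larger rise with antibody will mean that labelling alters my measurement. Steady flow in the lean mice wouldn't answer this, since the diabetic mice might respond differently.
4. I'll film neutrophils after labelling and state that those observations were made with anti-Ly6G present.

The flow comparison that goes in my report will be the one from step 1.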